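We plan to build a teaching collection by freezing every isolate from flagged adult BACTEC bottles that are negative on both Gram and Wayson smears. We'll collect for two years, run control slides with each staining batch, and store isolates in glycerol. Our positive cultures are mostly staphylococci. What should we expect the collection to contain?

Bad stain is the usual worry, but your control slides cover that. More important is that admission requires escaping two similar tests, which favours anything that exploits a weakness common to both. On protein blots, two antibodies can likewise endorse one wrong band, probably because they recognise overlapping regions.

Both your stains need cells in the drop examined, and sparse or clumped yeasts may fail to get there, though that is untested. A forecast from your routine isolates would leave you with far fewer staphylococci than planned.

Provisionally, on one centre's experience, expect about half yeasts, mainly Candida albicans, and about 30% Gram-positive cocci. For a local forecast, use old records to find each group's miss rate after Gram and after both stains. Multiply the latter by that group's prevalence, then rescale the products to sum to one.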